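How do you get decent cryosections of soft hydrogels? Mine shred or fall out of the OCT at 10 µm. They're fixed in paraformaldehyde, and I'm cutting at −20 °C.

The biggest improvement usually comes from soaking the gel in OCT before freezing. A hydrogel is mostly water, so if OCT only surrounds it, it freezes into a brittle lump of ice that shatters and pulls away from the block.

Here's what I'd do:

- After fixing, wash in PBS and trim the gel to 2 or 3 mm thick.
- Soak it in 15% and then 30% sucrose for a few hours each, followed by a 1:1 mix of 30% sucrose and OCT overnight at 4 °C.
- Move it to pure OCT for another 24 hours with gentle rocking. Blot off any excess, embed in fresh OCT and remove the bubbles.
- Freeze the mold in isopentane chilled with dry ice. Slow freezing grows large ice crystals, while direct liquid nitrogen tends to crack blocks.
- Let the block equilibrate in the cryostat for 30 minutes. Start at 20 µm and about −25 °C with a fresh blade, cutting slowly and steadily, then work down toward 10 µm.
- Collect on charged or gelatin-coated slides and dry for at least an hour. Stain them lying flat, since gel sections float off easily.

The way a section fails tells you what to change. If the gel drops out and leaves a clean hole, it needs longer in OCT or there was liquid on its surface. If it smears or bunches up, go a few degrees colder, which sucrose-rich samples often need. If it splinters or chatters, go warmer. Tears that always appear in the same place mean a nicked blade or damaged anti-roll plate. A little food dye in the surrounding OCT makes a clear gel much easier to find.

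If it still shreds, try skipping sucrose and infiltrating overnight with OCT alone or a polyvinyl alcohol solution, which suits PEG gels in particular. Adhesive cryofilm can also hold fragile sections together. If you mainly want cell shape, staining the gel whole and imaging by confocal is often easier and avoids freezing artifacts.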